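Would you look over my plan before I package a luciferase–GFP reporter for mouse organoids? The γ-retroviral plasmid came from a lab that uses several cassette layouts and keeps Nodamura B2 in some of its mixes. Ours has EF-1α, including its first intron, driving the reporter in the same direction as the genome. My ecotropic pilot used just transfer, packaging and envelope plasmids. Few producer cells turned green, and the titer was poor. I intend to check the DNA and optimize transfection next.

Go ahead with that plan. Dark producers are expected when an inverted cassette carries an intron that terminates its transcript early, and in that design adding B2 can reduce titer. Your cassette runs with the genome, so there is no opposing transcript to terminate and no resulting duplex for B2 to counter. Successfully transfected cells should be green.

Check DNA quality, cell health and the reagent-to-DNA ratio alongside a known GFP plasmid. Once most producers fluoresce, repeat your three-plasmid preparation and titer it at under 20% positive cells.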